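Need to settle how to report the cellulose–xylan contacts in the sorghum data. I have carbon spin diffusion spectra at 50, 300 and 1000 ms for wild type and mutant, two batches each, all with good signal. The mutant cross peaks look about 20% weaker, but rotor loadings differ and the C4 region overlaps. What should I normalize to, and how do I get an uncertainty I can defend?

Normalize each cross peak to the total integrated intensity of its source row, including the diagonal, at the same mixing time. This gives the fraction of magnetization transferred, which cancels rotor loading and largely corrects for CP efficiency and relaxation.

- Use interior cellulose C4 near 89 ppm as the source, since it is the best resolved. Surface cellulose C4 near 84 ppm and twofold xylan C4 near 82 ppm overlap too much to make clean sources.

- Fit the 84 and 82 ppm destinations in that row together, with positions and widths shared across samples. If the split is unstable, report their sum and say that it includes both.

- Make 300 ms the main comparison and show all three times. The 50 ms spectrum mostly reports transfer within a chain, while 1000 ms increasingly reflects composition.

- Use transfer from interior to surface cellulose as a control. If that also falls by 20%, check enrichment, hydration and spinning rate, or suspect a change in the cellulose itself.

- Compare xylan content using sugar analysis or quantitative direct polarization spectra, because less xylan gives weaker cross peaks even when it binds normally.

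For measurement uncertainty, add noise matching an empty spectral region to the fitted row and refit a few hundred times. Then vary the baseline and fixed linewidths over reasonable limits, which will probably matter more given your good signal.

Keep that separate from biological variation, where you have two replicates per genotype. The mixing times don't count as extra replicates. Plot both batches with their measurement errors, and give the mutant to wild type ratio with the range from the most and least favorable pairings, labeled as a range.

Suitable wording would be: "Fractional transfer from cellulose to xylan at 300 ms was A and B in wild type and C and D in the mutant." If both mutant values lie below both wild type values by more than the fitting uncertainty, call it a reduction seen in both batches. If the paper depends on that 20%, grow at least a third batch of each.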